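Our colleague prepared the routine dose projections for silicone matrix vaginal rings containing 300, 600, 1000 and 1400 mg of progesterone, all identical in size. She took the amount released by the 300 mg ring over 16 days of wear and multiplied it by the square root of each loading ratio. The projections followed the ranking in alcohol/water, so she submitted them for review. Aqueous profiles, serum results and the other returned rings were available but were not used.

A ranking like this appears because alcohol/water dissolves progesterone readily and lets the matrix set the pace. During wear, the drug enters just 0.5–0.75 mL or so of fluid, which can apparently become saturated even with absorption under way. Beyond that point, added loading barely changes delivery. If the 300 mg ring is already there, her top projection is roughly double the truth.

She should begin with the unused material. Aqueous profiles lying on top of one another would flag a ceiling, although the vessel alone could cause that. Residual assays are therefore the essential addition. If a second loading gave up about the same mass during wear, retained most of its drug and fell far short of its sink release, the square-root projections should go.

The replacement takes five steps.

1. Describe cumulative sink release at each loading by P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), where A is the fast pool and B = loading − P0 − A. Include sampling in the first eight hours to define the burst, P0.
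2. Hold P0, A and B constant, divide α and β by (1 + γ), and solve for γ so that P at day 16 equals loading minus mean residual content.
3. Obtain four values this way, because borrowing one ring's factor would repeat the original error. Regress them on loading, for example with a quadratic, and stay between 300 and 1400 mg.
4. Put the slowed rates into a population pharmacokinetic model fitted simultaneously to serum concentrations and individual ring losses. Give burst and sustained release their own absorption rates, and let γ vary log-normally.
5. Refit without one middle loading and predict it. Both area under the curve and peak should fall within 10%.

That last check matters because experience covers a single product, saturation has only been inferred, and peak predictions can miss the limit. She should retain alcohol/water testing for batch control.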